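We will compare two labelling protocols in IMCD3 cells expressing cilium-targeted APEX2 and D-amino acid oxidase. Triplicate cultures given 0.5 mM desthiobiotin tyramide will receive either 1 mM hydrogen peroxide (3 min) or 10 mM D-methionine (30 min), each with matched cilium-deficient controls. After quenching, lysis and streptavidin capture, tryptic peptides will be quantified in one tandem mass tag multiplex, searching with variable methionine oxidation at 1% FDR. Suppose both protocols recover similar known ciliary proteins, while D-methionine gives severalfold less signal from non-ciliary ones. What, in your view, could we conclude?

Let's ask what could lower the non-ciliary signal without making labelling more selective. Thirty minutes of peroxide production might oxidise peptides so that the search misses them. But we already search for the commonest product, oxidised methionine, and many tryptic peptides contain no methionine at all. Oxidation can still shift a channel's signal between peptide forms, but a severalfold protein-level drop would require losing roughly 70 to 80% of the signal across many peptides. It would also have to spare ciliary proteins, which sit closest to the oxidase. That is the opposite of the pattern we would expect from oxidative damage.

Could D-methionine simply label everything less? If we had only overlapping identification lists, that would deserve attention, because a multiplex shares identifications across channels. Here, though, we have reporter intensities and a cilium-deficient control for each protocol. Uniformly weaker labelling would pull ciliary signal down by the same severalfold factor. Comparable ciliary recovery above those controls argues against that, and interference from co-isolated peptides would tend to shrink the background difference.

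We also have a straightforward mechanism. A 1 mM peroxide bolus reaches the whole cell, activating mislocalized APEX2 and endogenous peroxidases. The oxidase supplies a small flux right beside ciliary APEX2, and cellular scavengers remove most of what escapes. Efficient labelling therefore requires both enzymes to be concentrated in the same place, which can reduce background despite the longer incubation.

We can conclude that the D-methionine protocol labels cilia more specifically in these cells while recovering a similar set of known residents. That conclusion applies to the protocols as a whole, since peroxide source, dose and duration all differ. For an inventory we would favour D-methionine, accepting that it averages over 30 minutes, while the three-minute pulse remains better suited to rapid changes.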